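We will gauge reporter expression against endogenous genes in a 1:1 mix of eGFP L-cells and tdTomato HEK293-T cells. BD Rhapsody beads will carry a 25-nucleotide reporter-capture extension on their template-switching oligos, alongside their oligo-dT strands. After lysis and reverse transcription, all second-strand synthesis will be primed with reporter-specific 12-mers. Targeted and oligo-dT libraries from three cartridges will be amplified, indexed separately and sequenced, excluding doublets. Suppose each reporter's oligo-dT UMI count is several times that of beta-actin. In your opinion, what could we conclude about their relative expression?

An oligo-dT UMI is counted only if the transcript is captured, reverse transcribed and then copied into an amplifiable second strand. Oligo-dT captures reporter and beta-actin mRNA alike, but your second-strand step treats them very differently. The standard Rhapsody whole-transcriptome workflow uses random primers there, whereas you are using only reporter-specific 12-mers. Reporter cDNA has perfect priming sites, while beta-actin cDNA depends on chance partial matches. Short primers do misprime, so you may see some actin, but its recovery will be unknown and probably much lower.

Imagine that the reporters were really no more abundant than actin. A severalfold priming advantage would be enough to produce your result, and the advantage could easily be far greater. UMIs correct for amplification duplicates, but cannot restore molecules that were never copied. Separate indexing doesn't help either, because the bias has already been introduced.

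The capture extension might also compete with polyA capture, but it sits on separate oligos and leaves the oligo-dT strands available. It would mainly divert some reporter molecules into the targeted library, which is probably a modest effect and would not explain a reporter excess.

You could conclude that the reporters are expressed, but not that they exceed beta-actin. I would expect sparse, distorted endogenous profiles in all three cartridges. To make the comparison, include the standard random primers and prepare the oligo-dT library without the reporter 12-mers, since even a spike-in would favour the reporters. Then compare eGFP with mouse Actb and tdTomato with human ACTB, ideally checking against calibrated RT-qPCR or digital PCR on each line.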